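An early sign of success promises too much whenever later requirements can fail independently. In Hydra lacking head and foot, a wound held open activates the head-promoting Wnt genes. The Basel strain then grows extra heads, but the AEP strain doesn't, possibly because its body inhibits them more strongly. Gene activity would pass both.

Exercise.

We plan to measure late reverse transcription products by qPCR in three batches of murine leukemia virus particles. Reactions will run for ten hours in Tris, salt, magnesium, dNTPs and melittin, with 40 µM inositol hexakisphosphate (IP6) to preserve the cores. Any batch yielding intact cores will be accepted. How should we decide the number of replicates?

Solution. Acceptance rests on a prerequisite, which can be met even when the process stalls further on. Intact cores, like Wnt activity, will pass samples that produce very little, and replicates would merely describe scatter in a crippled reaction.

Correct the mix first. For unknown reasons, efficient synthesis in this system needs millimolar ribonucleotides as well as IP6 and dNTPs. Add neutralized ATP or CTP to 6.7 mM. GTP, UTP and extra IP6 stabilize cores without restoring full synthesis. Then run a pilot with and without the supplement, accept batches on DNA yield, and calculate replicate numbers from the variance of the supplemented reactions.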